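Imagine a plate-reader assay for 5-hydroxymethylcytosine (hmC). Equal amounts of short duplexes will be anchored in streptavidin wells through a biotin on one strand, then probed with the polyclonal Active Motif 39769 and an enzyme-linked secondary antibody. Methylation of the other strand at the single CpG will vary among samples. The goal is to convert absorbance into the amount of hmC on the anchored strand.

Colour comes from retained antibody. In the linear range, blank-corrected absorbance is ax + by + cz, where x, y and z count anchored hmC facing C, methylcytosine and hmC, and a, b and c reflect binding. For this polyclonal on short duplexes, a is nearly zero, so x goes uncounted. A methylation-only control tests none of these coefficients.

Without partner strands, the expression becomes k(x + y + z), with one shared coefficient. Therefore, denature fully with alkali, wash away the released strands, neutralise, and then add antibody, calibrating against single-stranded hmC standards.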